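Has a culture failed if it's nearly empty of the cells you want on harvest day? Some mouse marrow progenitors make dendritic cells within a week. Others peak in the third week, probably because they have more stages to traverse. Let the sprinters set the closing time, and you'll conclude that the walkers can't finish.

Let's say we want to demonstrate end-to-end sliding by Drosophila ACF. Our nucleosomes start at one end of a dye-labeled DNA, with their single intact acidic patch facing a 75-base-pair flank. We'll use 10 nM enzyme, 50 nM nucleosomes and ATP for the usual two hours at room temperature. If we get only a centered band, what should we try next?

We've inherited a stopping time, and at that moment an unfinished process is indistinguishable from a blocked one. Two hours is our harvest day, and centered nucleosomes are our immature cells. Rebuilding the substrate now could mean discarding a perfectly good one.

With ACF in short supply, these nucleosomes linger centrally and need overnight to days to move on, probably because equilibration is slow. So extend sampling to 17, 48 and 90 hours. You also have a shortcut. Extra growth factor doesn't seem to hurry those progenitors, but extra enzyme does hurry this reaction. Run 125 nM ACF alongside, sample from 15 seconds, and look for the band to climb and then drop.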